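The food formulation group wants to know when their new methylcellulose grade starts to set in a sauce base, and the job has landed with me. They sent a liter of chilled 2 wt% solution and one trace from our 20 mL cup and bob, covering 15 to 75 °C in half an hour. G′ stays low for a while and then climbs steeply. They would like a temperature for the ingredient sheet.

The routine answer would be to read off the climb and shave a little off for sample lag, but that could make the error worse. If the sensor warms more slowly than the solution, the reading is already low. Their ramp was 2 °C/min, where trailing by half a minute costs a degree.

That mechanism is unproven, findings differ between labs, and methylcellulose has kinetics of its own, so I need to measure which way this setup goes. I'll load fresh cold solution for runs at 0.2, 0.5, 1 and 2 °C/min, all at 5 rad/s. I'll keep the onset only where the slowest rates agree, slowing further if they don't. A thermocouple in the liquid will show how much of any drift is thermometry.

I also mustn't equate the climb with setting, since association can precede both gelation and haze. I'll check the onset at other frequencies, then look for frequency-independent tan δ in isothermal sweeps. If that comes later, the sheet gets separate pre-gel and gel temperatures, with the heating conditions stated.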